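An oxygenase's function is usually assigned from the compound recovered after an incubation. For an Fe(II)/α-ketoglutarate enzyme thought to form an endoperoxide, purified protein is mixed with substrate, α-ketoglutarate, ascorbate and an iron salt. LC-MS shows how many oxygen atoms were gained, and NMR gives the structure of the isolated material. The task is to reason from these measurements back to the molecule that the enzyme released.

Omit the iron salt first, letting copurified metal support catalysis. The reason follows from a balance: free iron equals total iron minus bound iron. With one site per protein, 10 µM enzyme leaves about 90 µM or more of a 100 µM supplement free. Ascorbate keeps it ferrous, and ferrous iron can cleave peroxides. The ensuing rearrangement conserves every atom, so mass cannot reveal it, and NMR describes only what survives. Retention time can distinguish the isomers. Because direct enzymatic evidence is scant, run a supplemented reaction in parallel, and suspect any equal-mass peak that replaces the original.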